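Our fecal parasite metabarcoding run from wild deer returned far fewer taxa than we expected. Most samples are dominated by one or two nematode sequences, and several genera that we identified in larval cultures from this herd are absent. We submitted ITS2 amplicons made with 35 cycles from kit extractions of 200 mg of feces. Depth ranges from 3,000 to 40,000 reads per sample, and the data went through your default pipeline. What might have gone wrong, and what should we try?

My best bet is that too little parasite DNA went into the PCR. Deer often shed few eggs, and at 50 eggs per gram, 200 mg contains only about ten. Cultures sample many grams, so they catch rarer genera. Recover eggs by flotation from 10 to 20 g, or harvest cultured larvae, aiming for several hundred or more. Include bead beating and proteinase K, because eggs can resist kit lysis.

Next, the pipeline may be discarding real sequences, since wildlife nematodes are poorly represented in databases and ITS2 varies in length. This is the cheapest check, so do it first. Ask us for read counts at each step and the unfiltered variants, then BLAST anything unassigned. If your genera appear, rerun without fixed-length truncation against the Nemabiome ITS2 database.

Amplification bias is the third candidate. Check your primers against the missing genera, try template diluted 1:10 to relieve inhibition, and use 25 to 30 cycles once input improves. Depth is unlikely to be limiting unless the deepest samples are clearly richer.

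To separate these, sequence a few samples as duplicate fecal extracts, concentrated eggs and cultured larvae, alongside a known mixture. Disagreeing duplicates indicate too few eggs, while genera missing from the known mixture implicate PCR or analysis. If fecal extracts remain poor, use larvae for the survey, bearing in mind that culture shifts the proportions.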